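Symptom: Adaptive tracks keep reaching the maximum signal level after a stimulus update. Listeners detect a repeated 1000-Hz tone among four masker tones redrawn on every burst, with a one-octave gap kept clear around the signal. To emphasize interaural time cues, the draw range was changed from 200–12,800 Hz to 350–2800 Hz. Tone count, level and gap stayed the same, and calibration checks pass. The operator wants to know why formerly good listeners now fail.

Likely cause: The masking is real. Density predicts a rise of 10 log10(old width / new width), using octaves outside the gap, which here is 10 log10(5/2), or 4 dB. However, confining sparse random tones to about three octaves around a signal makes it much harder to hear separately. Thresholds can rise by roughly 20 dB despite the unchanged gap.

Remedy:

1. Raise starting levels and track limits by about 20 dB, within safe exposure limits.
2. Measure a reference with the same tone count, level and timing, but with tones within a third of an octave of the signal. Use it as your first estimate of the narrow-range, co-located threshold.
3. Express thresholds relative to quiet. Your best listeners have the most room to worsen, so expect individual differences to shrink.
4. Compute co-located minus separated thresholds within each range, because spatial release may change drastically.

The 20-dB figure rests on limited evidence. Check it by interleaving both ranges in the same listeners, adding a condition matched in tones per octave.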